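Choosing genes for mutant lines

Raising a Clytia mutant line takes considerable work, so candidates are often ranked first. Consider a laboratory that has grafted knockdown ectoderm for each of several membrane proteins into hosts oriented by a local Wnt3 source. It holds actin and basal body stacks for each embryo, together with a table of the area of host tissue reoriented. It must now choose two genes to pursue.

Ranking by reoriented area can reward poor healing. An incompletely integrated graft may act as an aboral pole and turn distant cells whichever gene was targeted, so a few such embryos can lift an irrelevant candidate to first place.

Rebuild the table from tissue shape. With basal bodies hidden, examine side views of uncompressed embryos against ungrafted epithelium. Flag grafts that stand proud, form rosettes or have smooth borders encircled by elongated cells. List their frequency per gene separately, since a knockdown may affect integration.

Rank candidates using only flush, unflagged grafts against matched controls, with each embryo counted once. Compare oral, lateral and aboral sectors. Core polarity knockdowns tend to reverse aboral neighbours and spare the rest, whereas artefacts organise polarity radially. A gene that gave no reversal close to the Wnt3 source needs retesting farther away.

These signatures come from few embryos, so retain candidates that produce poles around flush grafts when controls do not. Before raising lines, confirm each finalist by injecting morpholino and tracer into one blastomere at about the 16-cell stage.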